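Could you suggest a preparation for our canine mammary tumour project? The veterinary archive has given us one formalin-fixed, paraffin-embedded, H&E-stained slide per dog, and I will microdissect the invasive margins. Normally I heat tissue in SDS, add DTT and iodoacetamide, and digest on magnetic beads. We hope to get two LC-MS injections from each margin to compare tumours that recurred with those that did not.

Move DTT and iodoacetamide to after the SP3 bead washes. Adding them to H&E lysate can cost up to 80% of your peptides, probably because of eosin, whereas washed proteins yield about as much as unstained tissue.

1. Extract and de-crosslink in 2% SDS, 300 mM Tris, pH 8, omitting both reagents.
2. Give each cleared lysate 200 µg of beads and 2.5 volumes of acetonitrile. Shake for 10 minutes.
3. Wash on a magnet, twice with 70% ethanol and once with acetonitrile.
4. In 80 µL of 50 mM ammonium bicarbonate, reduce with 10 mM DTT (45 minutes, 50 °C). Cool and alkylate with 20 mM iodoacetamide (45 minutes, 22 °C, dark).
5. Digest overnight at 37 °C with 1:50 trypsin, then repeat the dose for four hours.
6. Add formic acid to 1%, then acetonitrile to 95%. Bind for 10 minutes, wash with acetonitrile and elute in 2% DMSO.

The evidence is limited to human brain, so first try both orders on spare stained and unstained canine sections, measuring peptides fluorometrically.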